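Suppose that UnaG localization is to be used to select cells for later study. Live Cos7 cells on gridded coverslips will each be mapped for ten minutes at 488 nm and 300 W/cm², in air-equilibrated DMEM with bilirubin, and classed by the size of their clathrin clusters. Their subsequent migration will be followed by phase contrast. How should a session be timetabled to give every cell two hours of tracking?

Finding each cell again might seem the main difficulty, but the grid solves it. The timetable rests on a less visible assumption, that a specimen is unchanged by being classified. Intense illumination under oxidizing conditions can break that assumption, probably through reactive species, while also extinguishing labels before they have given many photons.

In this case the mapping step is the exposure, and migration is the vulnerable outcome. Prolonged light at this intensity freezes movement in unprotected Cos7 cells. Both classes could appear sluggish, concealing a real difference, and the classes themselves would rest on maps missing many dim molecules.

The session should be built around mapping with an oxygen scavenger and bilirubin. UnaG does go dark by photo-oxidation, but it continues to blink in this buffer, staying on about five times longer and yielding more photons. Prepare phenol-red-free, high-glucose DMEM with 2% glucose and 75 mM HEPES at pH 8. As each coverslip's turn arrives, add glucose oxidase (560 µg/mL), catalase (400 µg/mL) and bilirubin (0.3–1 µM). Map one field, restore growth medium and begin tracking, staggering the coverslips accordingly. Two hours lies within the three or more that protected cells survive after up to fifteen minutes of illumination. Normal migration is not guaranteed, so reserve time to track unilluminated neighbours and cells never exposed to the buffer.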